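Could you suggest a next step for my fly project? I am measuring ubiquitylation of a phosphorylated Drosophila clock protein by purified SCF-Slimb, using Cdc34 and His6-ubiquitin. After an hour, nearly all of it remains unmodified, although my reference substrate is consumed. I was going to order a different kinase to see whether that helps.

Try untagged ubiquitin before ordering anything. His6 can impair modification of one substrate without affecting another, so your reference does not clear the reagent. The evidence is limited, but checking is easy.

Give each protein tagged or untagged ubiquitin at equal concentrations, change nothing else, and follow loss of the unmodified band with substrate antibodies. If the clock protein alone speeds up, redo the comparison untagged. Similar gains for both suggest a general tag or stock fault. If neither gains, investigate phosphorylation, the E2, folding and Slimb binding.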